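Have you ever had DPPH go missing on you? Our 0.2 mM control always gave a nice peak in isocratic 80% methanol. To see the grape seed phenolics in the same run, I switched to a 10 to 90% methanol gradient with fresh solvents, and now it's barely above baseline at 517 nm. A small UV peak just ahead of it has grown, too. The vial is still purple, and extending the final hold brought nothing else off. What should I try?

Your DPPH is most likely being reduced on the column, and the growing peak is DPPH-H, which barely absorbs at 517 nm. A water-rich start can itself consume nearly all the radical in a 0.2 mM injection, and retained grape seed tannins or solvent impurities may add to the loss. Try these in order:

1. Check the vial, since partly spent DPPH still looks purple. A fourfold dilution in methanol should read roughly 0.55 to 0.6 at 517 nm in a 1 cm cell. Remake it if it is much lower.
2. Inject it in isocratic 80% methanol made from the new solvents. If the peak returns, the gradient's aqueous start is responsible.
3. If it stays small, try the old solvents or another lot. Leave out any acid you added, especially formic, which can promote DPPH loss.
4. If that fails, try a clean column. Recovery points to deposits, so replace the guard and wash the original column and injector with aqueous methanol, then isopropanol.

To keep the gradient, inject DPPH alone at 0.5 to 3 mM under your exact conditions. Plot the ratio of radical area (517 nm) to DPPH-H area (330 nm) and work where it has leveled off, without saturating the detector. Try 2.5 mM final, though the threshold depends on the system, and scale up the extract to match.

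You could also try starting at 30 to 40% methanol with a faster ramp, though gallic acid and catechin will elute very early. Accept either approach only if controls before and after an extract agree within about 5%.

The dependable fallback is two injections at matched reaction times, using 80% methanol for DPPH and the gradient for phenolics, ideally on separate columns.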